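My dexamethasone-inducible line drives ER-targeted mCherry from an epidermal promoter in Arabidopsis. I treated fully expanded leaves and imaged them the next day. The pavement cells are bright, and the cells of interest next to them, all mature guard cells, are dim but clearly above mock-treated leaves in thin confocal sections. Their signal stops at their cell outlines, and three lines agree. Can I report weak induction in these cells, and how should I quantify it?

Yes, you can. Dim cells beside bright ones are suspect when they share open plasmodesmata, because an ER-targeted mCherry construct can yield some free protein that moves between them. Your dim cells are mature guard cells, which are symplastically isolated, and they were already mature when you induced the reporter. They therefore had no route for importing it from the pavement cells and no opportunity to inherit it through division.

Go ahead with ordinary quantification. Acquire treated and mock-treated leaves with identical settings, keeping the cells you measure below saturation. Outline each guard cell pair in a thin section, staying inside the cell boundary and avoiding chloroplasts and the autofluorescent pore lip. Measure mean intensity, and subtract the corresponding mean from mock-treated guard cells. Do the same for pavement cells if you want a comparison.

Average the cells within each plant, use plants as replicates, and show the three lines separately. You can then describe the reporter as strongly induced in pavement cells and weakly induced in guard cells. No second reporter is needed to exclude movement.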